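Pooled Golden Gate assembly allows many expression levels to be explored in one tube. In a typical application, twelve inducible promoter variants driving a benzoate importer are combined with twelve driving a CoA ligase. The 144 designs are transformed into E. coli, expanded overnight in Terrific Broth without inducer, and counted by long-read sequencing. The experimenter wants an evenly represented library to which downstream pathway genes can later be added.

The downstream genes should go into the backbone first. An overnight expansion is a growth competition, and withholding inducer does not make it neutral. Leaky promoters produce some importer and ligase, which can convert trace aromatic acids from the broth into dead-end thioesters. As CoA is sequestered, functional members may disappear and defective ones take over. Deeper sequencing cannot restore them.

Choose an enzyme that frees CoA, or yields a readily hydrolyzed thioester, using cosubstrates the host makes. Biphenyl synthase is one option. Install it so that it is also expressed at a basal level, and then assemble the pool into that vector. Because the unwanted flux is small, modest activity can outweigh the disadvantage of a longer plasmid.

Check representative isolates for thioester formation. Confirm uptake by comparing their growth with importer-free cells at several benzoate concentrations, with and without inducer.

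This advice rests on qualitative experience with individual benzoate constructs, and the mechanism remains unconfirmed. Comparing library composition after growth in rich and defined media offers a local check.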